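In baculovirus expression work in 2-mL, 96-well plates with round wells and U-bottoms, shaking below 1,200 rpm on a 3-mm orbit can let Hi5 and swollen, infected Sf9 cells settle, though how much they settle at any given speed is not established. Choosing a gentler speed for fear of shear therefore risks poor Hi5 growth and irreproducible Sf9 results.

Settling is a likely explanation for both problems, although slower shaking may also limit oxygen supply and mixing. If a cell swelled by 25% in diameter at unchanged density, it would sink about 1.6 times as fast, so good growth of healthy Sf9 does not validate a speed for infected cells.

In these plates, 1,200 rpm supports growth and 0.5-mL expression in both lines. In Sf9, it also supports transfection and 1.0-mL virus amplification, with titers comparable to conventional methods. One workable setup uses a breathable seal, 27 °C, about 70% relative humidity and incubations of up to four days.

Uneven infection occurs even at 1,200 rpm, possibly from pipetting errors, so a weak well does not by itself mean that shaking is too slow. One way to handle this is to spot weak wells with a fluorescent infection marker and run a second amplification, which can even out visible infection.

Not every vessel needs this speed: in 50-mL bioreactor tubes, 25-mL Hi5 expression cultures do well at 250 rpm on a 25-mm orbit. A slower plate speed is also fine if it already keeps Hi5 and infected Sf9 suspended and matches your flask titers and yields.

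Before relying on a slower plate speed, compare it with 1,200 rpm for 48-72 hours, using a few wells each of Hi5 and infected Sf9 from shared master mixes. Count cells in the upper liquid immediately after stopping the shaker and again after resuspension. A higher second count indicates settling. Compare growth, viability and titer or yield too, because suspended cells could still lack oxygen. Switch if 1,200 rpm does better.

Run the same check for square wells, other orbits or volumes outside 0.5-1.0 mL. On another orbit, first try the speed that gives the same acceleration: rpm = 1,200 × √(3/d), where d is the orbit diameter in millimeters.

For new work in round-well, U-bottom plates, confirm that your orbit is 3 mm, start at 1,200 rpm, and keep that speed after infection.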